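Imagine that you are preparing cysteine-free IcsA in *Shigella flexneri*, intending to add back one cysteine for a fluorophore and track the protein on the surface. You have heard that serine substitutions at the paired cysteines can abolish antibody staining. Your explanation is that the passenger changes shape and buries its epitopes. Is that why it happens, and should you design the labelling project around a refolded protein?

That is the likely explanation, but it has not been demonstrated. Neighbouring IcsA molecules might instead dimerize and cover the epitopes. So I would not choose labelling sites on the strength of either picture.

Plan around what we know. Put serine at 375, 379 or both, and at least one polyclonal no longer stains formaldehyde-fixed, intact cells. It still finds normal amounts on a Western, and the passenger still reaches the surface and is shed. Those mutants even polymerize actin and spread normally in cultured cells, though that doesn't prove the unstainable form is active, since staining might return during infection. For your project, the danger is rejecting an exported construct because its slide is dark.

How do you find out where your construct is? First, ask whether a protease can reach it. Take intact mutant and wild type of the same background, at 10^9 cells/mL in PBS. Incubate at 37°C with and without 20 µg/mL proteinase K. Add an equal volume of SDS sample buffer, heat right away at 100°C for 15 minutes, and blot with your serum.

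Now for the part you must not skip. Probe for a protease-sensitive periplasmic protein too, and adjust the digestion until it survives in both strains while wild-type passenger disappears. Only then does "digested" mean "outside".

Second, confirm. You can filter and precipitate the medium and blot for cleaved passenger next to wild type. Or you can insert a triple FLAG after residue 737 and co-stain fixed, unpermeabilized cells with anti-FLAG and serum, both at 1:100.

To declare an export defect, you would need a passenger that is protected until you permeabilize the cells, with neither confirmation showing export. If yours is digested like wild type and is shed or stains for FLAG, count it as exported and begin testing labelling sites.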